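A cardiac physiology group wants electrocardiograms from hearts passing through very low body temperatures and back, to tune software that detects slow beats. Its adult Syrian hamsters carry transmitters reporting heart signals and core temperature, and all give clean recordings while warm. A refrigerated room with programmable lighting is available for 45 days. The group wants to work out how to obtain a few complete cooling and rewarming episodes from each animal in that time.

Begin with what produces a usable trace. The animal must both enter torpor and rewarm unaided, so the expected yield is:

usable animals = number housed × fraction entering in time × fraction of those that keep cycling.

1. **Entry depends on food.** Syrian hamsters are facultative hibernators. With cold, short days and ample food, they wait about 90 days, which makes the first fraction small at day 45. Shortage triggers entry much sooner.

2. **Cycling depends on preparation.** Rewarming relies on brown fat, which probably needs weeks to develop. After only a week of cold, expect perhaps half to stop cycling even though they enter torpor. Therefore reserve days 0–20 for single housing at 5 °C, eight hours of light and normal feeding. Allow longer if heat production or day-length sensing may be impaired.

3. **Weight also affects yield.** Animals above 140 g often hibernate poorly. Aim for 115–135 g when restriction starts, using about 8–10 g of food daily beforehand if needed, adjusted individually.

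4. **Available food equals ration plus hoard.** Clear the hoard, preserving the nest. Give 10 g on day 21, 5 g on day 22 and 3 g daily thereafter, always with water.

5. **The delays add.** Onset follows about ten days later, so 21 + 10 gives day 31. That leaves 45 − 31 = 14 days, enough for the first few cycles.

6. **The two fractions need separate scores.** Log temperature at least every 90 minutes, and accept a cycle only when deep torpor ends in spontaneous rewarming.

The amounts are empirical, come from one laboratory, and are not established for other species or weights. The food is also uncertain, and 3 g supplies about 11 kcal as chow or 17 kcal as sunflower kernels. Pilot one, judging weight loss, onset and arousals.

Because failed arousal can kill, obtain explicit approval and set weight-loss and bout-length limits for rewarming and refeeding. Observe torpid animals' breathing for five minutes daily, and get veterinary help immediately if it is undetectable. Underfeeding is acceptable for tuning a beat detector, but avoid this schedule for cardiac questions it would confound.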